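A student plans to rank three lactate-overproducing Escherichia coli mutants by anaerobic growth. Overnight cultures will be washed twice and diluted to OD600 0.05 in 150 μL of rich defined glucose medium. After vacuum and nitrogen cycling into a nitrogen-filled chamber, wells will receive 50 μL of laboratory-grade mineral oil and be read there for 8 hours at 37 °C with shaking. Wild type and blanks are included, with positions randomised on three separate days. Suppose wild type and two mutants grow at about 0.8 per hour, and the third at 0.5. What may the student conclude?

If this ranking proved wrong despite normal blanks and wild type, the cause would have to affect the strains differently on all three days. The oil is one candidate, since every well receives it. However, laboratory-grade mineral oil is nearly insoluble in water, is not a substrate for E. coli, and does not appreciably extract glucose or lactate. It would have to slow one mutant by almost 40% while leaving three close relatives at a healthy anaerobic rate. That is very unlikely.

Residual oxygen is another candidate, because it could temporarily rescue a mutant with poor fermentative redox balance. Air-saturated medium holds about 0.2 mM, and oil that has not been degassed adds a reservoir of similar order. Even without the nitrogen cycling, cells at this density would consume that in roughly an hour or two, and the chamber prevents resupply. It could affect the earliest readings, but could not sustain several doublings, so fitting the exponential phase after that interval deals with it.

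The student may conclude that the third mutant grows more slowly under these anaerobic conditions, at about 60% of the wild-type rate, with a doubling time near 83 minutes against 52. The other two tie with each other and with wild type at the resolution of the assay. This ranks growth in rich defined glucose medium, and lactate production needs its own measurement.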